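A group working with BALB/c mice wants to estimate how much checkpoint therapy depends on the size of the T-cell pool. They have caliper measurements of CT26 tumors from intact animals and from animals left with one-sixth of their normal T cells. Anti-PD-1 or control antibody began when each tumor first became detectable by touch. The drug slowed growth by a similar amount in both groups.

Suppose benefit follows min(S/D, 1), where S is T-cell supply and D is tumor demand. Small D saturates both hosts, while overwhelming D leaves neither benefiting. Differences appear between these extremes.

Therefore, pilot antibody against control in both hosts at several sizes, including 100–200 mm³. If large tumors resist even in intact mice, try chemoradiotherapy first in every arm. Antigen release probably raises S mainly where enough T cells remain to expand.

This reasoning rests on limited MC38 evidence, and large-tumor responses differ among laboratories, so check it directly in CT26.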